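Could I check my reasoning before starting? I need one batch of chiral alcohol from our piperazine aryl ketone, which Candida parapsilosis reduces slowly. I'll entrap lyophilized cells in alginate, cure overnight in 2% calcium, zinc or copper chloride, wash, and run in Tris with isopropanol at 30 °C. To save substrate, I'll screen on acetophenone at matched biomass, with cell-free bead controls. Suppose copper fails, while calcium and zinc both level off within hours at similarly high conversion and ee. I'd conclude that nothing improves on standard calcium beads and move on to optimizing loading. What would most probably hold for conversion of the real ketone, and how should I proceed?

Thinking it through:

What does the shared plateau tell me? Acetophenone is an easy substrate, and reduction with isopropanol is reversible. The cells build up acetone as they work. Two preparations can therefore stop at the same conversion with very different amounts of active enzyme. The tie probably reflects equilibrium or substrate depletion.

Could biomass or the gel mislead me? Matched biomass and cell-free beads largely cover those. Copper failing fits enzyme poisoning, so I would drop it.

What changes with the real ketone? It reacts slowly, so conversion depends on how fast the catalyst works and how long it lasts. A screen that finishes within hours says little about either once it has levelled off.

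What happens inside the beads during a longer run? Lyophilized cells are leaky. They release phosphate and other metabolites that bind metal ions, which can weaken calcium alginate. Tris and the piperazine may also bind some zinc. Still, zinc generally binds alginate firmly, and it may hold the catalyst together longer. The well known carbonyl reductase of this yeast is also a zinc enzyme. A zinc gel could offset metal loss as the cells age, which calcium cannot do. Could excess zinc inhibit instead? It could, but the high acetophenone conversion argues against severe early damage.

So would the tie carry over? I would not expect it to. I lean towards zinc giving higher conversion of the piperazine ketone. I am only modestly sure of that direction, but confident that this screen cannot show calcium is best.

Before optimizing loading, spend a few milligrams of the real ketone on calcium and zinc beads side by side. Follow conversion and ee over the full intended reaction time, extracting the beads with the liquid at basic pH at the end. Then make your batch with the winner.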